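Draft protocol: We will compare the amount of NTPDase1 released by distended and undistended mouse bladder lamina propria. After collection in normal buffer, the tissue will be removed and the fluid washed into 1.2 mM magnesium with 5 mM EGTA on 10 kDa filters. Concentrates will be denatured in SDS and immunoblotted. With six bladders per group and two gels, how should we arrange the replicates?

Comments: Changing the ions around mixed enzymes can shift successive reactions in opposite directions, which matters whenever activity stands in for amount. In this buffer, the bladder mixture can hydrolyse ATP faster while leaving ADP uncleaved. Findings differ among labs, so a kinetic study should check each step separately.

Your measurement, however, is of denatured protein, whose quantity doesn't depend on how fast it was working. Release is also over before the ions change. The comparison needs no additional buffer groups.

1. Treat each bladder as one replicate, and process all twelve identically.
2. Put three samples from each group on each gel, with a common reference.
3. Load equal fractions of each collection.
4. Quantify within the linear range, normalise to the reference, and compare groups.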